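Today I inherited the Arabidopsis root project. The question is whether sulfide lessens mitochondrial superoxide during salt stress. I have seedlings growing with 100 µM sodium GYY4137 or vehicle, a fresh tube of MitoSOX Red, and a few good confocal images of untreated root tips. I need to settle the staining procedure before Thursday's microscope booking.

Ordinarily I'd add dye straight to the treatment solution, but GYY4137 might quench it and mimic lower superoxide. That concern rests on slight evidence from worm plates, so I'll check my solution without roots, supplying superoxide with xanthine and xanthine oxidase. After subtracting each mixture's dye-free blank, I'll divide the donor-plus-dye signal by the vehicle-plus-dye signal. Anything reliably below one makes co-exposure untrustworthy. Meanwhile, I'll try rinsing the treated roots and staining both groups in identical donor-free solution. Any decrease will still need a second redox readout.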